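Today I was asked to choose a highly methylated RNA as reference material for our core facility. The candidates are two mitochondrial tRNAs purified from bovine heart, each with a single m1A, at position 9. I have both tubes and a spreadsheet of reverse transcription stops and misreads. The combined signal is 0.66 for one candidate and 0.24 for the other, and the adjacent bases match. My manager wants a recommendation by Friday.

I am tempted to pick 0.66, but what would I be assuming? The enzyme would have to copy m1A silently, inserting the normal T, equally often in both tRNAs. Matching neighbours cannot promise that, so the 0.24 tube could be just as methylated, or more so. Short synthetic mimics might behave like neither tRNA. Evidence on such differences is slim, so I need to check these particular molecules. I will send both for nucleoside LC-MS with an isotope-labelled standard, multiply m1A/A by each adenosine count, and prefer one only if the gap exceeds the roughly 10% error.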